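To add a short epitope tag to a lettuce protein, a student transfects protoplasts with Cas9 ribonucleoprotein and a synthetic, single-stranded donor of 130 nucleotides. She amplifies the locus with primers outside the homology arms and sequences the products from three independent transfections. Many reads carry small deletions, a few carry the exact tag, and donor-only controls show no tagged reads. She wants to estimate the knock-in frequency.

Each read samples an allele that stayed intact, was rejoined, or copied the donor. With long duplex donors delivered by Agrobacterium, copying can depend on which end carries a promoter intended to open the duplex, so both ends deserve testing. This donor is a single-stranded oligonucleotide, with no partner strand to separate, and that question does not arise.

The usual calculation follows. If alleles amplify about equally, read proportions estimate allele proportions, so frequency = exact tagged reads / all quality-filtered reads spanning the site. She should calculate this for each transfection and report the mean and spread.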